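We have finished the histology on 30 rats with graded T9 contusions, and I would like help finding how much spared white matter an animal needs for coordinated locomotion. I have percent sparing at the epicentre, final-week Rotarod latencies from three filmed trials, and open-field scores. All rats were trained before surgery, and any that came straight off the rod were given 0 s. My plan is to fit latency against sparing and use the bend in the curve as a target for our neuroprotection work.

A curve fitted straight away would treat rats that never tried as rats that could not perform. Refusal is common after contusion, even with training, and zeros from animals with good sparing would flatten the curve and could misplace your bend. Removing all zeros would strip out the true failures that anchor its lower end.

1. Before opening the videos, define an attempt as forepaw grasping with effort to remain on the rod, and commit to the analysis below.
2. Have two raters, blind to histology, classify every trial. Check their agreement, because this criterion rests on reasoning and lacks validation.
3. Retain 0 s where a rat tried but could not hold itself up. Leave latency empty where it jumped, never grasped or simply let go.
4. Fit the curve to each rat's mean over attempted trials, omitting rats with none, and bootstrap animals for an interval on the bend.
5. Plot refusal against sparing, then refit with refusals as zeros, since badly injured rats may refuse more.

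If the bend moves materially, report both estimates and base your target on the open-field scores.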